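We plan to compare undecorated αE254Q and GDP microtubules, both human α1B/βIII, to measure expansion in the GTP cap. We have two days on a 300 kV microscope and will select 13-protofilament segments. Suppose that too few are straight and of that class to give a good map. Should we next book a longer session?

Before buying time, consider that your polymer carries one substitution over and over. An ordered array probably magnifies a small change that all its members share, so awkward particles may be telling you about the material.

Pure αE254Q does grow curved, often with 12 protofilaments. Even its usable segments expand only 0.8 Å over GDP, where the best mimic gives 1.7 Å. More images would sharpen an estimate that is probably half what it should be.

Change the sample. Start with 2 µM αE254Q and 8 µM αE254N in 1 mM GTP, then adjust Q within 5–30% until plus ends grow straight and as fast as recombinant wild type. Confirm independently that nucleation and persistence length match too. In glycerol-free buffer you should get mostly 13 protofilaments, and you can reconstruct those without imposing symmetry.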